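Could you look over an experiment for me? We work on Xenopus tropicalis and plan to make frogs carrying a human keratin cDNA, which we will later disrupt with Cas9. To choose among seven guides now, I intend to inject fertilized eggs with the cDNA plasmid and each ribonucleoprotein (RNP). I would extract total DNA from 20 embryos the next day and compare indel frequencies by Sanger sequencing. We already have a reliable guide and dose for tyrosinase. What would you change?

I would replace the total DNA extraction with a nuclear preparation. In zebrafish, injected plasmid seems mostly to sit unedited in the cytoplasm, where it dilutes the edited copies enough to make working guides look inactive. That evidence is sparse and frogs are untested, so begin with a pilot.

First, clone your tyrosinase target into the vector. Inject the plasmid, then separately inject about twice your usual RNP dose.

Second, free the embryos from their coats, wash them, and homogenize them in ice-cold 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Pellet at 10,000 × g and keep the supernatant aside. Resuspend in 200 µL, underlay with 200 µL of 1 M sucrose in PBS, and pellet at 5,000 × g. Repeat the sucrose step. Each spin lasts 8 minutes at 4°C, and your larger embryos may need larger volumes.

Third, extract the nuclear DNA and measure both tyrosinase targets by TIDE, using backbone primers for the plasmid. If plasmid editing approaches genomic editing and exceeds that in the supernatant, rank your seven guides this way at equal doses.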